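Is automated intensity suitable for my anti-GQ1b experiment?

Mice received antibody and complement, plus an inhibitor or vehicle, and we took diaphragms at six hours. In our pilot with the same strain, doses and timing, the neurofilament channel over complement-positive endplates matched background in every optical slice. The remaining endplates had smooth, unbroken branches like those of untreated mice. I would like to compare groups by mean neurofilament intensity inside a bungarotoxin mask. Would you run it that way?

I would. Intensity fails when injury breaks neurofilament into pieces that remain over the endplate and keep staining, which can happen six hours after anti-GM1 and complement. In that case, the main outcome has to be the percentage of terminals with continuous branches.

Your pilot answers that concern. Under the conditions you are using, attacked terminals fall to background throughout the stack, and those that still stain look healthy. Loss of signal therefore reflects injury, and you can proceed as planned.

1. Stain the groups together and image them with identical settings, avoiding saturation. Include uninjured tissue and a control without primary antibody.
2. Code the files and choose at least 100 endplates per mouse from the bungarotoxin channel, so that empty endplates are as likely to be sampled as occupied ones.
3. Generate the masks with one fixed rule, and treat the depth of every stack in the same way. Look over a few masks to confirm that they follow the endplates.
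4. Measure mean neurofilament intensity within each mask and subtract local background. Keep endplates with no signal in the data, because they carry the injury.
5. Average the values within each mouse, then compare inhibitor with vehicle using one value per animal. Give the difference and its confidence interval. You can also report the percentage of endplates above a threshold set from your staining control.
6. Verify that the two groups bound similar amounts of antibody. Read the result alongside complement deposition and any breathing measurements you made.

If the inhibitor protects the terminals, its group should retain more signal than the vehicle group and lie closer to uninjured tissue. Include a pilot image in your report to show what the measurement represents. Should you later move to another antibody, strain, dose or collection time, run a fresh pilot before reusing the pipeline.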